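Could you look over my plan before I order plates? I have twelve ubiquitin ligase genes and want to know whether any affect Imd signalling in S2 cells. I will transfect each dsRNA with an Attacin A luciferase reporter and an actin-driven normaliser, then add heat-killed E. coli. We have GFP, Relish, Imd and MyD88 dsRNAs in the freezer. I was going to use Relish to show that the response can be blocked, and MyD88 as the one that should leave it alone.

Your controls suit this experiment. Relish can mislead when Spätzle drives a Drosomycin reporter in S2 cells, because that Toll response can need Relish without needing upstream Imd components. Labs differ on this, so check it in your stock if you ever add that assay. You are measuring Attacin A after E. coli stimulation, where Relish is the expected transcription factor, so go ahead as planned.

1. Transfect replicate wells with the reporter, the normaliser and one dsRNA each. Put all four controls on every plate, with extra GFP wells that will stay unstimulated.
2. Add the heat-killed bacteria for the last four hours, and lyse about 48 hours after transfection.
3. Divide reporter by normaliser in each well to get R. Calculate percent activity as 100 × R(knockdown) / R(stimulated GFP). The unstimulated GFP wells show where complete loss of induction falls on this scale.
4. Read the controls first. Relish and Imd dsRNAs should bring activity down towards that baseline, while MyD88 dsRNA should largely spare it. If they do not, sort out the knockdown or stimulation before scoring anything.
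5. Compare each ligase with the stimulated GFP wells, and repeat those that differ. Look at the raw normaliser values too, since dying cells give unreliable ratios.
6. If a knockdown raises the reporter, silence that gene together with Imd, keeping total dsRNA constant. Loss of the increase shows that Imd is needed. It does not place the ligase above Imd, because a downstream inhibitor could be restraining basal signalling from the adaptor.
7. Take reproducible candidates into flies, with and without infection. Measure several targets, including Attacin A and Diptericin, because one knockdown can move them in opposite directions.

When your Relish wells lose induction, you can read that as a working positive control.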